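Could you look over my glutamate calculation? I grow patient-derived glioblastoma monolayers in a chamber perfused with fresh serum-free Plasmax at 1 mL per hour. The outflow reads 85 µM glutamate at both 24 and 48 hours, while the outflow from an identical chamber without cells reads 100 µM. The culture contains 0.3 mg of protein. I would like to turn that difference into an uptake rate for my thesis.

Use the difference as planned. Late samples mislead in dishes fed once daily, where these cells can remove all the glutamate in about 3 hours and go without for 21. Your chamber is continuously resupplied, and its outflow stays high, so the supply never runs out. Multiply the concentration difference by the flow and divide by protein. Here, 15 µM times 1 mL per hour, divided by 0.3 mg, gives a net uptake of 50 nmol per hour per mg. Reports of rapid clearance are mixed, so check the outflow for each new line.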